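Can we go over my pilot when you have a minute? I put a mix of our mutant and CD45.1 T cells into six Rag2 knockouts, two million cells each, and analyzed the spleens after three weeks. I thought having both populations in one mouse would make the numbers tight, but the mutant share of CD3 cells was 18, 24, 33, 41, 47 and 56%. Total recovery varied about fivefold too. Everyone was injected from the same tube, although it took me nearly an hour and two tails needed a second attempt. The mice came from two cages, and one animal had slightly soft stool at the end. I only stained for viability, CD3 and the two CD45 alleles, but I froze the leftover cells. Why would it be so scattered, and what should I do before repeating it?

My best bet is that a few clones took over in each mouse. In Rag hosts, a small fraction of T cells responds to gut microbes and expands enormously. Which donor supplies the winners is partly chance, so sharing a mouse doesn't cancel that noise. The soft stool could be early colitis from the same process.

Pooling CD4s and CD8s could add scatter, since they expand differently and your mutation may affect only one. The difficult tails and the hour's wait could explain some variation in recovery, but a partial injection loses both populations equally.

Before repeating, I would do two things:

1. Plot mutant share and recovery against injection order and cage, marking the difficult tails and the soft stool. A drift with order suggests one population was dying in the tube.
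2. Thaw the leftovers and stain for viability, both CD45 alleles, TCRβ, CD4, CD8, CD44 and a few Vβ families. Scatter mainly among CD4s, with different Vβ skewing in each mouse, would support clonal takeover. CD62L is unreliable after freezing.

For the repeat, I would change the following:

1. Use naive cells (CD44 low, CD62L high, CD25 negative) of the subset you care about, from age- and sex-matched donors. Naive CD4s without Tregs cause colitis over several weeks, so monitor weights.
2. Measure the input ratio, keep the cells on ice, and remix before loading each syringe with about a million cells. Warming the mice makes the tails easier.
3. Label with CellTrace Violet and harvest spleen and nodes at day 7 with counting beads. You can then separate slow homeostatic division from the fast, dye-negative burst.
4. Add five or six hosts receiving wild-type littermate cells against CD45.1, and spread both groups across cages.

If it stays noisy, try a fixed TCR such as OT-I. I wouldn't call your 37% average a defect without the input ratio and that control, since CD45.1 CD8s can outcompete even wild-type CD45.2 CD8s in CD45.2 Rag hosts while CD4s stay even.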